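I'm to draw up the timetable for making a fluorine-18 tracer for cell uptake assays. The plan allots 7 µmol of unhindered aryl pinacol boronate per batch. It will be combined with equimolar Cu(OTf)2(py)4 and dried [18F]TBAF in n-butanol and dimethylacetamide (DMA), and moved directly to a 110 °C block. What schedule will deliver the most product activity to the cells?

I see no interval between additions. That looks efficient, but where two reagents need to associate before a third arrives, eliminating the wait can eliminate a productive step.

My pair would be copper and fluoride, which probably form a complex that reacts more readily with boronate. With a 109.7-minute half-life, five minutes costs about 3% of the activity. Skipping them could cost half the conversion, so the fastest timetable may well deliver less.

I'll book 5 minutes of room-temperature stirring for the copper, in 100 µL of DMA, with the fluoride, in 200 µL of n-butanol. The boronate follows in 300 µL of DMA. Support for the gain is thin, so I'll reserve replicate runs with and without the stir. With it in place, I'll start at 10–15 minutes of heating and choose the time t that maximizes conversion × 2^(−t/109.7).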